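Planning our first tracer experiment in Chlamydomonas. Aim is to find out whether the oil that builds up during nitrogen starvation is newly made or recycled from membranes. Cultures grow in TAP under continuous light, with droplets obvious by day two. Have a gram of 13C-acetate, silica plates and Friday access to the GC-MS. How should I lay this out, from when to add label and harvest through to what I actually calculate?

I'd run reciprocal labelling in triplicate, with an unlabelled control.

1. Grow one set in 13C-acetate TAP for at least five doublings, and another unlabelled.
2. At mid-log, wash twice into nitrogen-free TAP, swapping the labels. TAP takes about 1 g/L acetate, so 50 mL cultures fit your supply.
3. Harvest 10 mL at 0, 12, 24 and 48 hours, freezing pellets for Friday.
4. Add C17:0 TAG standard, extract, and run plates in hexane, ether and acetic acid (70:30:1). Methylate the TAG and polar origin separately.
5. Correct for natural abundance, then multiply each fatty acid's amount by its labelled fraction.

Prelabelled chains entering TAG as membranes lose them indicate recycling, while chains labelled during starvation are new. Use whole isotopologue distributions, because photosynthesis and starch turnover dilute the acetate label.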